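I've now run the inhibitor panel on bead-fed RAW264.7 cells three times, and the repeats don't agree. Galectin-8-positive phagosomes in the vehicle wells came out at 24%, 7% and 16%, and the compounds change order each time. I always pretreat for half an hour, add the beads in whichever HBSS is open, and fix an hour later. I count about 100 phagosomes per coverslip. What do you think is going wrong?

My best bet is the HBSS. It comes with or without calcium and magnesium, which affect bead uptake, and calcium also influences membrane repair. Check which bottles you used, then stick to one containing both, with 10 to 20 mM HEPES and inhibitors present throughout. Comparing the bottles side by side with vehicle alone should settle it. Co-stain for galectin-3 when you do, since galectin-8 recruitment can itself depend on local calcium, though whether the buffer affects this is uncertain.

Counting noise probably explains much of the reshuffling, since 16% from 100 phagosomes carries a 95% interval of about seven points either way. Score 300 to 500 per condition, blind, across three coverslips.

Uptake timing may also vary. Spin the beads on at 300 g for two minutes, wash after 15 minutes, and exclude external beads. If vehicle values still wander, standardise cell density, passage and bead ratio before repeating the panel.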